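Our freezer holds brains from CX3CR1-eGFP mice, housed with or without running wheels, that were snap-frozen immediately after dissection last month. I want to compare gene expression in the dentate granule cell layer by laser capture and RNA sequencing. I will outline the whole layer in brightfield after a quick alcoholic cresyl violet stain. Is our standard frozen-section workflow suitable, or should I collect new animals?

Use the brains you have and follow your standard workflow. Plain freezing becomes a problem when individual cells must be found by soluble eGFP, which is usually dim in such sections after dehydration. That job calls for sucrose perfusion and an overnight sucrose soak before the unfixed brain is frozen. You are locating a stained anatomical layer in brightfield, so the reporter's brightness has no bearing on your selection. Section, stain and dehydrate under RNase-free conditions, capture promptly, and check RNA integrity as you normally would.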